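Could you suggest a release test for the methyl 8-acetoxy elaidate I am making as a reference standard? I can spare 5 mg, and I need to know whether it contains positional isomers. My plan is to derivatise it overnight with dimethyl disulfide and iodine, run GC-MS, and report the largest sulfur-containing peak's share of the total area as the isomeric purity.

That test could fail a pure batch. Your compound is a trans allylic acetate and will hardly react overnight. After four days, expect a pair of isomeric mono(methylthio) thioethers, together a little over half the mixture, in place of the bis adduct. One compound produces both, so their ratio does not measure purity.

Give 1.4 mg four days at room temperature with 0.1 mL dimethyl disulfide and 0.025 mL iodine in ether (60 mg/mL). Stop with 5% sodium thiosulfate, extract into hexane and run GC-MS. Use the thioethers only to confirm that the allylic unit spans C8 to C10. The 10-acetoxy isomer with its double bond at C8 shares that unit.

To distinguish them, hydrogenate another 3.0 mg over Adams' catalyst in ethanol for 10 hours at room temperature. Hydrolyse in 0.45 mL acetonitrile and 0.05 mL 5 N HCl at 75 °C for 4 hours, then acetylate, methylate and inject. Both keto and acetoxy products reveal the oxygen's position, and oxygen at C8 implies a C9 double bond. Base your positional assignment on both runs, and hold the batch if oxygen appears elsewhere.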